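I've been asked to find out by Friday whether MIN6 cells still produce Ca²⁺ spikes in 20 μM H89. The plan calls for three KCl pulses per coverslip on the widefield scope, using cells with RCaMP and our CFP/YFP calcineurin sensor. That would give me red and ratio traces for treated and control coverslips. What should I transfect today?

I need a second set of coverslips, because H89 will flatten RCaMP here while the spikes carry on. That set gets RCaMP plus high-affinity YC-Nano50, which still shows them. The calcineurin sensor stays out, as its colors would clash. Both sets get matching pulses, with and without H89, and I'll pretreat and replenish the drug at every wash. Once both indicators follow the control pulses, I'll call spikes from YC-Nano50, counting rises that coincide with KCl, recover, and beat a plain buffer swap. I'll transfect both sets this afternoon.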